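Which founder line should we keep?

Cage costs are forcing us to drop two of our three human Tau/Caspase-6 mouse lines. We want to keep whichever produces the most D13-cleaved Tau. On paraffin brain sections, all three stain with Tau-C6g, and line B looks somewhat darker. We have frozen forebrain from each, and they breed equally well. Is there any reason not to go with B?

Yes. Even wild-type mice, which have no Tau-C6g epitope, stain in paraffin, so darkness cannot rank your lines. Digest recombinant human Tau with active Caspase-6 and use it as the standard on an SDS-PAGE blot of your forebrain lysates, probed with Tau-C6g. Favour a line showing a Tau-sized band that wild-type lysate and undigested Tau both lack. Don't discard a line over an empty lane, however. The antibody can recognize the standard yet miss cleaved Tau from brain, and detection in vivo remains unproven. Freeze sperm before closing any colony.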